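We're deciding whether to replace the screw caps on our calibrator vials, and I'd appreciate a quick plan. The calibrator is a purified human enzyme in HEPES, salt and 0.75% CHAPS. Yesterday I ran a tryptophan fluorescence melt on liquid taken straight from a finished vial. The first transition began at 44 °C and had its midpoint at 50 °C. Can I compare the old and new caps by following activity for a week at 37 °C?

Put both sets of vials at 37 °C as you propose. That is 13 °C below your midpoint and 7 °C below the onset, so the enzyme should begin the test folded.

CHAPS would worry me if your number had come from detergent-free buffer. At your concentration it seems to take the scaffolded wild-type SARS-CoV-2 receptor-binding domain from about 49 °C to about 37 °C, which forces that protein's hold down to around 25 °C. You melted the finished product, however, so whatever CHAPS does to your enzyme is already included. No further allowance is needed.

Fill replicate vials from one batch, fit the two kinds of cap, and incubate them side by side. Freeze reference aliquots at −70 °C. Open fresh vials on days 0, 1, 3 and 7, and compare the caps by activity remaining relative to that reference.

Experience with detergents is mixed, with some proteins stabilised and others destabilised, so run another melt if you ever change the recipe. For this comparison, yesterday's curve is sufficient.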